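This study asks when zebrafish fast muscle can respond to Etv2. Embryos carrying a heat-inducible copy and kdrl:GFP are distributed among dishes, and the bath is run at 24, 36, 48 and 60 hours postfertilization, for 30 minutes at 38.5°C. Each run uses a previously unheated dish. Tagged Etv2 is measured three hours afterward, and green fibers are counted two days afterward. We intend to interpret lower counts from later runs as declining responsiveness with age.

The planned interpretation is appropriate. Low counts would be ambiguous if the same embryos passed through all four runs, because repeated induction of a normally transient factor can erase an earlier response. Four Etv2 shocks at this spacing leave essentially no ectopic reporter, although one early shock gives plenty. Here every embryo is induced once, so exposure does not accumulate and the groups can be compared directly by age.

We will model fibers per embryo by negative binomial regression, with age at induction as a categorical predictor and clutch as a blocking factor. We will report means and confidence intervals, summarizing any group with only zeros by its responding fraction and an exact interval. The tagged protein measurements will confirm that older embryos were induced comparably. Heated siblings lacking inducible Etv2 will supply the background at each age, and survival will be recorded.

We expect the strongest response at 24 hours. A later decline despite comparable Etv2 will be reported as loss of competence. This conclusion will apply to zebrafish muscle alone, since cultured human cells can convert over days of continuous induction and need their own schedule tests.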